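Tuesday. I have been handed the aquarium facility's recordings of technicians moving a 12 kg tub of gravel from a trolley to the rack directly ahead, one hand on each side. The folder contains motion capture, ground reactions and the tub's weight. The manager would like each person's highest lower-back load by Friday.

If I derive hand forces from mass, I ignore the moments when the trolley or rack shares the weight. That makes the opening and closing quarters of handling doubtful: peaks may be up to a quarter too large and pulled towards pickup or set-down. Averaging would conceal this. I'll therefore check whether the largest vertical pelvis residual, my model's artificial balancing force, stays under 5% of peak net external force, and flag loads wherever it spikes. Findings vary between labs, so I'll request some force-sensing handle recordings before calling these maxima final.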